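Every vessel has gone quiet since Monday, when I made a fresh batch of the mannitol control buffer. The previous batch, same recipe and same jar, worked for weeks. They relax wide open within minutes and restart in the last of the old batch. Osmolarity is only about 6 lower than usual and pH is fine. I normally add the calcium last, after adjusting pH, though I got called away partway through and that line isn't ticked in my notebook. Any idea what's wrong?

You almost certainly left the calcium out. Lymphatics in calcium-free buffer stop beating and lose their tone within minutes, and yours recover in the old batch. The osmolarity fits too, since 2 to 2.5 mM calcium chloride contributes about 5 to 7 mOsm, although that gap alone is close to ordinary batch variation.

The quickest test is an add-back:

1. Take 50 mL of the new buffer and add your recipe's amount of calcium chloride. For 2 mM, that is 100 µL of a 1 M stock. Add it slowly with stirring, with the buffer already gassed if it is bicarbonate based, so that it doesn't precipitate.
2. Warm it, check the pH, and put it on a vessel that has gone quiet in the untreated new batch. Tone and beating should return within roughly 5 to 15 minutes.
3. If they do, you have your answer. You can supplement the rest of the bottle according to its remaining volume, but I'd remake it for real experiments, since you can't be certain what else the interruption affected.

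If you have no vessel ready, a calcium assay, a blood gas analyser or even an aquarium calcium test will easily distinguish none from 2 mM. Run a little of the old batch alongside it.

Should the add-back fail, suspect another weighing or stock error that day and make a complete new batch, comparing it with whatever old buffer you can save. The mannitol is an unlikely culprit, given that the same jar worked for weeks.

Check any test solution you made on Monday or from the same base, and exclude the runs done in this batch as controls. Their diameters may still be useful as approximate passive values, though a proper calcium-free measurement normally includes EGTA. In future, putting the calcium stock beside the flask and only moving it away once it is added makes an interruption much easier to recover from.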